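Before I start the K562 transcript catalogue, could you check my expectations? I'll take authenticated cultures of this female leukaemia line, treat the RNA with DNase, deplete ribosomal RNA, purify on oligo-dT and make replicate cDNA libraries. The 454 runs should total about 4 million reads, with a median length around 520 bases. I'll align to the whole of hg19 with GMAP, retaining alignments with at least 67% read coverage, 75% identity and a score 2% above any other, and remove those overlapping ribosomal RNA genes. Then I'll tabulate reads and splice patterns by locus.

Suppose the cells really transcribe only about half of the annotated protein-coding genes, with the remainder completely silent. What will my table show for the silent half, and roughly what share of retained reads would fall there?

Your table counts where cDNA sequences align best, so a silent gene can gain reads only through misplacement or from some other molecule covering its coordinates.

Misplacement from an expressed paralogue is the obvious worry, as 75% identity sounds permissive. However, the true source also competes for each read. Across 520 bases, a wrong locus must beat it by 2%, equivalent to several mismatches, and 454 errors usually penalise both alike. Near-identical copies tie and are discarded. Exceptions, such as sources missing from hg19 or processed pseudogenes, should cluster at a few loci. Misplacing even 1% would take tens of thousands of reads, which is unlikely.

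Genomic DNA should be scarce after DNase and oligo-dT selection. Overlapping or read-through transcripts can contribute, but counting exon matches and inspecting splice patterns will expose most of them.

Expect the silent half to show mostly zeros, with scattered counts of one or two and a few explainable hotspots. My rough estimate is around 0.1% of retained reads or less, and comfortably below 1%. Because K562 is female, reads on male-specific chromosome Y provide a handy check on misplacement. Very weakly expressed genes will also give zeros at this depth.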